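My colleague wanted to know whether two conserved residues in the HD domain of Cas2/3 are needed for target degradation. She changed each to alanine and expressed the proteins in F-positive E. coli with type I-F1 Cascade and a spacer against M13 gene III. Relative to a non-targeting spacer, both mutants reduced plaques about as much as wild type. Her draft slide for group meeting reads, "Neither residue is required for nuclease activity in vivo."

My review was that dead enzymes could give these plates, since I-F1 Cascade can hold back M13 without Cas2/3. For now, the slide should read, "Plaques reduced; degradation untested." She should transform both mutants, wild type and a Cascade-only strain with a multicopy protospacer-and-PAM plasmid, and separately with a non-target plasmid. After induced, fully selective plating in three independent experiments, she should divide non-target by target colonies per microgram. Cascade itself causes some interference here, so only a clear increase beyond its score belongs to Cas2/3.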